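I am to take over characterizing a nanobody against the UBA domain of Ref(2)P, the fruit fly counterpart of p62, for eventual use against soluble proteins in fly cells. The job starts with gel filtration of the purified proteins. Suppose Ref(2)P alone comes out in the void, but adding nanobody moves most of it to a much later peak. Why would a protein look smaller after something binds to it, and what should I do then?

My first suspicion would be that its oligomers have come apart. That happens with purified human p62 and one ubiquitin-competitive UBA nanobody, even though p62 assembles through the distant PB1 domain. How it happens is unknown, so I have no mechanism to borrow. For a fly protein and a different nanobody, it is only a possibility until I test it.

I need to keep every fraction from a titration of 0–8 equivalents of nanobody. I'll run nanobody alone too, and an assembly-defective PB1 mutant of Ref(2)P as a position marker. Gels of the input and fractions will let me rule out cleavage and precipitation. If full-length protein moves toward the mutant's position, I'll call that disruption and leave the mechanism open.

The result matters for our degrader. In HeLa cells, one built from the disruptive nanobody can clear mitochondria while failing on soluble cargo. Lost assembly is the likely explanation, but blocked ubiquitin binding could also account for it. If ours disrupts Ref(2)P, I'll first try a binder that preserves both, and test it on a soluble reporter.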